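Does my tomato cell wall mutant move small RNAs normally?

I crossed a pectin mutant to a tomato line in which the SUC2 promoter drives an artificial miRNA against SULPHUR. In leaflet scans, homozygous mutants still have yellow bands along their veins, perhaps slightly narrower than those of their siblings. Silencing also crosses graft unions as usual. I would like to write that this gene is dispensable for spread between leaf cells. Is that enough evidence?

That conclusion could dismiss a gene that really is needed. RNA made in companion cells enters the phloem, mostly through primary plasmodesmata, and unloads in young leaves. Vein bands and graft transmission can therefore survive a substantial defect in secondary plasmodesmata, which form across existing walls.

Test an interface that depends on those channels:

1. Drive the amiRNA from an epidermal promoter such as ATML1. The epidermis has little chlorophyll, so blades bleach only if the RNA reaches the mesophyll.
2. Cross a pale, fertile, single-locus line to your mutant.
3. Compare chlorotic area divided by total leaf area in mutant and wild-type siblings with equal reporter dosage. Look for partial regreening, ideally with epidermal target mRNA unchanged.
4. Calculate the mesophyll/epidermis amiRNA ratio, even if total amiRNA has fallen. A value below the reporter parent's points to poor movement.

This approach rests on limited Arabidopsis evidence. In tomato, first check that the promoter is confined to the epidermis and that mesophyll expression of P19, which sequesters small RNA duplexes, reduces bleaching.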